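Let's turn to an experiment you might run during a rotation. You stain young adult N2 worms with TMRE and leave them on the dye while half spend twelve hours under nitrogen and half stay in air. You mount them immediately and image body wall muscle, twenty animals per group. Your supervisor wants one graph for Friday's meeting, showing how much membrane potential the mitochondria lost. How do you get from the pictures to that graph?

Start by asking what the dye is labeling. Polarized mitochondria take it up, of course. But hypoxia also makes mitochondrial proteins aggregate, well before cells die and even in ordinary N2 worms, and TMRE lights up those aggregates as puncta. Your air controls have very few.

Suppose puncta cover a fraction f of your mask and are r times as bright as the rest. The mean rises by the fraction f(r − 1). Imagine five percent coverage at sixfold brightness. That adds a quarter, enough to erase a twenty percent drop completely. So the puncta have to come out.

First, collect unsaturated stacks that resolve spots inside mitochondria. A 63× objective, a 23 µm field and ten slices will do. Second, subtract a constant background from matched unstained worms, and work in single focused slices. Save maximum projections for counting. Third, segment the mitochondria permissively, ideally with a marker that does not depend on potential, or you will lose the dim ones.

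Fourth, find compact spots that outshine the mitochondrion around them. Adjust size, roundness and local contrast to match blinded manual marking, then lock those settings. Fifth, and this is the step that matters most, dilate the spots by about one resolution width and delete them from the mask. Sixth, take each worm's median remaining intensity, which tolerates a few missed spots, and normalize to same-day air controls. Seventh, report puncta per field and the fraction of area removed.

We don't know how large the real bias is, or whether aggregate staining depends on potential, so check your work. Overlays should show little removed from controls. Compare the group difference with exclusion, without it, and across settings. Test the detector in an aggregate reporter strain, because polarized mitochondrial fragments can fool it. Finally, confirm that FCCP collapses the retained signal, and note whether the puncta stay.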